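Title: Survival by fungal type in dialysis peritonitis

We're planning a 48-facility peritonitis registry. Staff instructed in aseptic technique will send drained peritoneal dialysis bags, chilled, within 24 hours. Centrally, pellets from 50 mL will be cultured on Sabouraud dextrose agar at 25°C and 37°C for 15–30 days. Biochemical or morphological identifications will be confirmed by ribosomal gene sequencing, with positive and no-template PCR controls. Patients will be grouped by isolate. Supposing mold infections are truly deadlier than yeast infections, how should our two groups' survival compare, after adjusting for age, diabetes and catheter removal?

The mold group should have worse survival. Its curve should fall below that of the yeast group, and the adjusted hazard ratio for death, mold versus yeast, should be above 1. The size of the gap and its statistical significance will depend on the true effect and the number of deaths you observe.

The main question is whether grouping by isolate puts patients in the right groups. Molds are common airborne contaminants, and sequencing would identify a stray mold just as faithfully as a real pathogen. If many patients with milder, nonfungal peritonitis entered the mold group that way, its survival would look too good. To erase a substantial difference, however, contaminants would have to account for a large share of your mold isolates.

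Your procedure makes that unlikely. The samples come from patients with clinical peritonitis and travel in closed drainage bags handled by instructed staff. Chilling and delivery within 24 hours limit growth in transit, and the fluid is plated in one central laboratory, where colonies away from the inoculum are ordinarily recognised as suspect. An occasional contaminant would narrow the gap somewhat, but would not be expected to reverse it.

The methods also suit both kinds of organism. Pelleting 50 mL concentrates sparse fungi, while two temperatures and 15–30 days of incubation allow slow molds to appear as well as fast yeasts. Sequencing then corrects errors in biochemical or morphological identification. Because the bags are cultured centrally, a patient who dies before the culture turns positive can still be assigned to the right group.

Adjusting for age, diabetes and catheter removal may shift the estimate, but an excess risk due to the organism itself should remain. Count survival from the onset of peritonitis, enter catheter removal as a time-varying covariate, and expect higher adjusted mortality with molds.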